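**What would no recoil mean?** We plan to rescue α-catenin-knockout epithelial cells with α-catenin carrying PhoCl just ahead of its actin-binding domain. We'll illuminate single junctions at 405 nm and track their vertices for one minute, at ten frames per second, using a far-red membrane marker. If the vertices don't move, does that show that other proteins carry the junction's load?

**Best answer:** People will ask whether you could miss a fast recoil, but ten frames per second is ample.

What your design lacks is any sign of uncoupling apart from the outcome itself. A tether that hasn't let go and a tether that was never needed both give a motionless picture, and being under strain doesn't ensure that an engineered tether lets go quickly.

There is reason to doubt yours. In talin, PhoCl and PhoCl2c both leave cells spread despite sustained light around 1,000 mW/cm². The cause is unknown and α-catenin may differ, but you risk dismissing a linkage that is still working. To find out, label the two ends differently and see whether they part within your minute.

For a better starting point, express two α-catenin fragments joined by AsLOV2-Zdk2, using V416L to limit rebinding between pulses. This noncovalent pair supports talin-sized forces for minutes in the dark and disconnects talin at about a three-hundredth of that intensity. In your protein it needs validating, so confirm that junctions form with both chains and with neither alone. Pulse at 458 nm from roughly 3 mW/cm², avoid 488 nm imaging, and include a light-insensitive control. If the fragments separate and the vertices still stay put, repeat under applied stretch before calling the link dispensable.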